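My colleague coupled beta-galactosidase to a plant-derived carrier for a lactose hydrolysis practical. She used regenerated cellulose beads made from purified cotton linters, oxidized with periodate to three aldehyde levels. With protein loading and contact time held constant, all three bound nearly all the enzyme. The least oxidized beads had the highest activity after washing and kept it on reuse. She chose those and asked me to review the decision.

Her choice is sound. Keeping reactive groups scarce becomes risky on hydrophobic materials such as lignin, where the uncovered surface adsorbs enzyme and probably inactivates it. Cellulose from purified cotton is hydrophilic and essentially free of lignin, so milder oxidation exposes no such surface. Here, fewer aldehydes simply mean fewer bonds that could strain the protein. She also judged the beads by their activity after washing, which is the right criterion. She should prepare the class supply with the lightest oxidation, and she needs no protective coating.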